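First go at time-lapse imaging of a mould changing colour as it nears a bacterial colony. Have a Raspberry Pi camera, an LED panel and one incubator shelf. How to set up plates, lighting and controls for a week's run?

Photograph from above every 30 minutes, with fixed camera settings and the light on only for each shot.

1. Pour 25 mL per 90 mm plate of a pale agar that both organisms grow on, and dry off surface moisture. Inoculate them 2 to 3 cm apart. Dense mycelium can respond only faintly, even on minimal medium, so unless you already get clear colour, first try agar with no added carbon or nitrogen, growing each organism on its own 15 mm inset plug of nutrient agar. Check that your mould spreads thinly from its plug and stays uncoloured alone.
2. Include three paired plates, one of each organism alone and one uninoculated. Keep another paired plate in darkness, since light can affect pigmentation.
3. Seal with micropore tape and fix the plates on matt black card, with a grey card and ruler in view. If the colour shows best underneath, invert them, which also reduces lid fogging.
4. Mount the camera rigidly and block outside light. Diffuse the panel and angle it at about 45 degrees to avoid glare.
5. Switch the panel through a relay or MOSFET, a few seconds before each shot. Keep the Pi outside, because its heat encourages condensation.
6. Lock focus, exposure, gain and white balance, leaving room for white mycelium to appear without saturating. Schedule rpicam-still with cron and timestamp the filenames.
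7. Run at about 25 °C, or wherever you saw the change, and back up daily.

Do an overnight trial on spare plates to catch fogging. Afterwards, use Fiji to compare colour on the near and far sides of each colony, corrected against the grey card.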